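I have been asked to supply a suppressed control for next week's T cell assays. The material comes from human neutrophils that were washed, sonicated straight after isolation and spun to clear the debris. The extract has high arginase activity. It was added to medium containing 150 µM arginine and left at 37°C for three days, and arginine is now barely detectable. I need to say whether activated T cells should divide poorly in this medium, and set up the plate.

Is there any reason to distrust the obvious prediction? There would be if intact neutrophils had conditioned this medium for a day or less. They release a small stimulatory factor within minutes, while their arginase needs two or three days to take over, so an early supernatant can boost division despite plenty of enzyme.

But my material is a sonicate, which is not expected to enhance proliferation, and the arginine has already gone. I will predict suppression, and I have no need for a series of harvest times.

I will activate one donor's T cells in the treated medium, untreated medium and arginine-free medium. A fourth set of wells will get treated medium plus 1,000 µM arginine. After 48 hours I will add labeled thymidine for 16 hours, then divide each count by that of the activated cells in untreated medium.

The treated wells should sit near the arginine-free ones. If added arginine restores division, I can put the suppression down to depletion and hand the medium over as our control.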